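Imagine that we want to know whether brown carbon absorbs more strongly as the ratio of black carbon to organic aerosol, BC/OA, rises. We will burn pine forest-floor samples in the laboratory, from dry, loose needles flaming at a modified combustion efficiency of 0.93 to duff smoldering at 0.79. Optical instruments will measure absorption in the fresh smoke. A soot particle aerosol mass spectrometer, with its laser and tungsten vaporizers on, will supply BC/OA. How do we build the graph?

Look hardest at your horizontal axis. You would naturally total all the carbon clusters and call that black carbon, and for the flaming needles you would be fine. But in the duff smoke, about ninety percent of that total is C₅⁺ and bigger. Those points slide to the right of their thermal-optical values while the flaming points stay put, and your curve changes shape.

Why? Our best guess is that the 1064 nanometer laser chars organic material. An organic fragment overlapping C₅⁺ at mass 60 could also do it. Happily, you needn't settle that. Count just C₁⁺ through C₄⁺, at masses 12, 24, 36 and 48, and BC/OA agrees with filters at both ends of the graph.

Here is how you check it. First, collect filters beside the spectrometer, including for burns of intermediate efficiency, where the behavior is still an open question. Analyze them by NIOSH-870 and correct for adsorbed vapor. Multiply organic carbon by 1.8, and divide elemental carbon by the result. That is your reference.

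Second, take one smoldering sample and examine the large clusters at high resolution, per unit OA, with the laser on and then off. Are they still there with it off? Then try a new peak fit, or try subtracting the laser-off signal after scaling it to laser-on OA. Do resolved peaks appear only with it on? That points to charring or to something truly refractory.

Third, work out BC/OA both ways and set each beside the reference. Your smoldering points will crowd near zero, where even filters distinguish them poorly, so don't read a slope into that little group.

Now choose. If your usual total matches, keep it. If neither matches, plot the filter ratios. And if only the small clusters match, as you should expect for duff, plot absorption against BC/OA from C₁⁺–C₄⁺.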